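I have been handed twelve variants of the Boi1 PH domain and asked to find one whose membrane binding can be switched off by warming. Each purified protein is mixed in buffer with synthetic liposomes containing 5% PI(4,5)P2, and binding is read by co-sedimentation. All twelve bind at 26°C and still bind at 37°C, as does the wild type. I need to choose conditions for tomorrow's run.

Living cells respond to heat, and that response can hide a defect. Some full-length yeast boi1 mutants fail at 35°C yet grow at 37°C, possibly because cells raise PI(4,5)P2 and support the weakened domain. If I were screening colonies, I would therefore score at 35°C before going hotter. My tubes, however, hold purified protein and a fixed amount of lipid, with nothing that could make more. I will simply try 40°C and then 43°C, with wild type alongside, and keep any variant that loses binding while the wild type holds.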